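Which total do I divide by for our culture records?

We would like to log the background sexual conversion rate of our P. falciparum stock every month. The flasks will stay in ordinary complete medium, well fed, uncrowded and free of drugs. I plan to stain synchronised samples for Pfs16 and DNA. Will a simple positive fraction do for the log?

Count the positives and the total from the same generation, once Pfs16 is detectable and before new rings dilute the sample. Your rate is 100 × positive parasites / all DNA-stained parasites. Keep the sampling age consistent each month.

This reading becomes questionable just after early rings get a subcurative dihydroartemisinin pulse, when staining increases within the cycle without a matching increase in gametocyte counts. Your stock is untreated and unstressed, so that concern does not apply. Log the positive fraction as baseline conversion.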